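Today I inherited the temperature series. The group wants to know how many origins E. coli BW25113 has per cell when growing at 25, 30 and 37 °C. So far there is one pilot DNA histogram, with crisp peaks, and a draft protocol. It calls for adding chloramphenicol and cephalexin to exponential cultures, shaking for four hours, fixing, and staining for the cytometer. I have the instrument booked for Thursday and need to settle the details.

The usual move would be to follow the draft and equate chromosomes with origins, but that assumes initiation ends as soon as translation does. In chloramphenicol it lingers longer than in rifampicin. Cells on the verge of firing slip into the next peak, which looks just as crisp. The pilot is therefore at best an upper bound, maybe high by a quarter, and extra shaking would not rescue it.

I am changing the protocol to 300 µg/ml rifampicin with 36 µg/ml cephalexin, added simultaneously. I will start with four hours and take later samples until the profiles stop moving, especially for the cooler flasks. Once I have stable, discrete peaks, my answer is Σ n·f(n), with f(n) the proportion of cells holding n chromosomes.

Not every lab sees the same drug effect, and I have no grounds to assume it is constant across temperatures. I will therefore split each flask and give the second half 200 µg/ml chloramphenicol with cephalexin. The ratio of the paired means will estimate our excess. Only the rifampicin values go on the temperature plot.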